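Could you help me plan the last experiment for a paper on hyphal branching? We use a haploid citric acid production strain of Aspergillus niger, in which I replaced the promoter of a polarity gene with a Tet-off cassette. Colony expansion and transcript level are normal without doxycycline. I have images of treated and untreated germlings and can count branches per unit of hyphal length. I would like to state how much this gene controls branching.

Make branch counts from the parent your priority. Your untreated germlings have lost the gene's native regulation and could branch abnormally even though colonies and transcript look fine. Your present images would then show only the extra change caused by doxycycline.

1. Integrate a copy with its own promoter and terminator into the Tet-off strain.

2. Image this add-back, the parent and the Tet-off strain together from independent cultures, with and without a dose that lowers the transcript but largely preserves growth.

3. Call parental branching W, untreated Tet-off branching U and repressed branching R. Divide R by any fold change the drug produces in the parent, then report U/W, R/U and the total, R/W.

4. If the confidence interval for U/W allows only trivial departures from 1, keep your original comparison. If U is abnormal and the add-back corrects it, count that defect toward the gene's role. Without rescue, check for secondary mutations and problems with either construct.

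5. Confirm with a separate transformant, and state that a null could be more severe.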